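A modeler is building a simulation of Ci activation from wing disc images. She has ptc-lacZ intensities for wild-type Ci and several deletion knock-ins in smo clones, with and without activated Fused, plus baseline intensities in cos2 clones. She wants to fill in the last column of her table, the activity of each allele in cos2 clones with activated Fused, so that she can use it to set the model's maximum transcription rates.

Clone brightness reflects Ci abundance, Ci activity and staining efficiency. Dividing by the wild-type border intensity from the same experiment controls for staining and gives A. The Fused effect is then D = A(with Fused) − A(without Fused).

Removing Cos2 blocks processing. If that were all it did, D would keep its sign, and the missing column would exceed the cos2 baseline. But Cos2 also appears to help Fused activate Ci through an incomplete set of sites. D must therefore depend jointly on Cos2 and on the sites lost.

Map each deletion against S218, S286/T294, S1230 and S1382. For intact Ci without Cos2, expect A to roughly double. For an allele missing a cluster, expect D to be zero or negative, however large it was with Cos2. That entry cannot serve as a maximum rate.

Fit D separately for each allele and background, allowing either sign. Because the pattern has limited support and the inhibition is unexplained, measure the column in smo cos2 clones with matched baselines, dose-matched wild type and full-length Ci staining. Keep these parameters out of normal border simulations.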